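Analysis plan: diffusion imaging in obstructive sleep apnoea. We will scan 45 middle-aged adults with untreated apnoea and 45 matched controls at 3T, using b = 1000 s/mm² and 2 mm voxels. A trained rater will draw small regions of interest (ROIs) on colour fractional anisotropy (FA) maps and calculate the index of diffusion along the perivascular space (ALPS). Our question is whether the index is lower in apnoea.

Every scan will be measured twice. In healthy older adults and early Parkinson's disease, routine placement gives an index about 0.1 above placement that avoids strongly unequal radial diffusion, with little difference in FA. Hidden left–right fibres may be responsible. Whether apnoea shows this gap is unknown, so we will check.

We will duplicate each colour map and black out voxels whose middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds 1.8. Unaware of diagnosis, the rater will place 2 × 2 voxel ROIs in the blue projection and green association fibres of both hemispheres, level with the lateral ventricle body, on each map, avoiding black voxels on the duplicate. With x running left–right, ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

We will count, by group, the blacked-out voxels inside the routine ROIs. If there are almost none, routine placement will stand. Otherwise we will report both indices and fit a multi-fibre model to a few scans. The masked index will become primary if left–right fibres concentrate in those voxels, and will otherwise be presented as a sensitivity analysis.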